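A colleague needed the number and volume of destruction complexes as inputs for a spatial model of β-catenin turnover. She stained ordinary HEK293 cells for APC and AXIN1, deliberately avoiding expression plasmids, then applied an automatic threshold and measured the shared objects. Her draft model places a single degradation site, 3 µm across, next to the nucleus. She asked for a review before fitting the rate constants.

Treating each shared object as a complex is customary, but here it can count a virus-derived artifact. Without any plasmid, the line's adenoviral E1B-55k corrals AXIN1, APC, DVL2 and tankyrase, typically into one 1–4 µm perinuclear aggregate whose degradative activity is unknown. Not every lab sees such bodies clearly, and position cannot decide the matter. She should co-stain E1B-55k in her cultures and separate out objects overlapping its filled 3D mask. Fitting should wait until she has checked the geometry after knockdown and in a line free of E1B-55k.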